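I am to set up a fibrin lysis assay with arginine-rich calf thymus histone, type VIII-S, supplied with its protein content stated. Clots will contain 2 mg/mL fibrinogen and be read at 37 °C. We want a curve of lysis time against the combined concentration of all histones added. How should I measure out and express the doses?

Weighing would give me a bulk figure, and bulk figures mislead when one ingredient is credited with what several supply. Total sulfur, for instance, overstates the thiol grafted to a thin coating when some is bound to the gold beneath. Calling this powder H3 would do likewise, since VIII-S is mostly H4 and H2 variants, with little H3.

But that mistake needs a single component to be singled out, and our curve concerns all the histones together. H4 and the H2 variants belong in the number I want.

So I will simply weigh the powder, use its stated protein content to make a 1 mg/mL stock, and dose at 0, 25, 50 and 100 mg/L. The axis will read "mixed core histones (mg/L)", with the lot number in the methods.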